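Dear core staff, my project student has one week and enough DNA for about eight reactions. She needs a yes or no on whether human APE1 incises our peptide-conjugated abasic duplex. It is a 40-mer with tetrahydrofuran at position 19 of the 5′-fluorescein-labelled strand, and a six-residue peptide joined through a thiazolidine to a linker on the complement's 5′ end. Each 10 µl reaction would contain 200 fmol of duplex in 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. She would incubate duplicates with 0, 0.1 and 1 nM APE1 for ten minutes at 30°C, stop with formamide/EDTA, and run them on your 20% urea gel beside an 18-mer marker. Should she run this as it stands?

Let's start with whether we would see cutting. We have 200 fmol in 10 µl, or 20 nM duplex, so complete incision by 1 nM APE1 takes twenty turnovers in ten minutes. That is comfortable for this enzyme on tetrahydrofuran, even at 30°C, and 0.1 nM may give a partial reaction. Cutting immediately 5′ of position 19 releases a labelled 18-mer, easily separated from the 40-mer and bright enough for a typical fluorescence scanner.

Could anything else produce that band? DTT and the peptide's amines might worry us with a natural abasic site, but tetrahydrofuran has no aldehyde and does not undergo the usual β-elimination. The magnesium could also support a contaminating nuclease in the BSA, but our no-enzyme lanes would show that. At 10 mM it is within APE1's working range, and the enzyme's exonuclease activity is too weak to erase the product here.

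Could we be cutting DNA that has lost its peptide? Thiazolidines can reopen, and DTT is a thiol, but ten minutes at pH 7.5 and 30°C is mild, with no strong aldehyde trap present. Substantial loss is unlikely, and anything that happens in formamide comes after the enzyme has stopped. The peptide is also on the unlabelled strand, so it cannot shift our bands on a denaturing gel. It sits at the duplex end about 21 base pairs from the lesion, well outside the enzyme's footprint, so we have little reason to expect obstruction.

Yes, she should run it as it stands. The design uses six of her eight reactions, and an enzyme-dependent band at the 18-mer position answers her question. I am confident the assay is suitable, and I expect clear incision at 1 nM.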